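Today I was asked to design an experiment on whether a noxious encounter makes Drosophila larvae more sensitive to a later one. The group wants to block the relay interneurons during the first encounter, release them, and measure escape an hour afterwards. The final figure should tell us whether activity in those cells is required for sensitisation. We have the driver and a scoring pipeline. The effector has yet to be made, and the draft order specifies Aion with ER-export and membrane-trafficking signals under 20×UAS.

What catches my eye is the pairing of enhanced trafficking with twenty UAS repeats. Efficient delivery means less protein has to be made, and this combination can depress nociception without activation. Our conclusion requires the interneurons to work normally at the later test. If they are chronically impaired, weak escape could masquerade as blocked sensitisation, and closing the channels would not rescue the experiment.

I will change the order to 5×UAS pUAST-attB at attP2, leaving Syn21 out to be cautious. Sensitisation work waits until unilluminated larvae, reared in darkness with retinal, escape as well as the parental and retinal-free controls. I will also check that they sensitise normally. If they fall short, I will check for light leaks and then express less. I would express more only if they were normal but poorly silenced.

Separate batches will establish that inhibition spans the first encounter and that 595 nm light reverses it. With evidence from just one opsin and circuit, I regard the weaker vector as a starting point to be tested.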